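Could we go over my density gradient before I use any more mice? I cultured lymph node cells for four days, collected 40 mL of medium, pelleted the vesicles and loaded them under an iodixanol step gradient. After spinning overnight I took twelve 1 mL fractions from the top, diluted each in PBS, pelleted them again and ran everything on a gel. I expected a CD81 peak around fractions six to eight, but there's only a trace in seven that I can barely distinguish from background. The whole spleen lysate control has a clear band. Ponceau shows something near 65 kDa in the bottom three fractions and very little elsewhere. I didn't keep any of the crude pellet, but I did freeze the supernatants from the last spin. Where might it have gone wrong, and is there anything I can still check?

My best bet is that you started with too few vesicles, and the gradient itself worked. The trace in seven is where you expected it, and the 65 kDa band is probably serum albumin staying where you loaded it. Blank Ponceau elsewhere is normal, and the spleen control shows that the blot works, though not how sensitive it is.

- Low input is likeliest, especially if the cells were unstimulated, since resting lymphocytes release little and many die within four days. If your question allows, activate them with anti-CD3/CD28 for T cells or anti-CD40 plus IL-4 for B cells. Start with around 10^8 cells at 1 to 2 million per mL in vesicle-depleted medium, and harvest at 48 to 72 hours.
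- Loss at the second pelleting comes next, because leftover iodixanol slows sedimentation and the pellets are invisible. Dilute at least tenfold, spin at 100,000 × g for two hours, and dissolve the marked pellet spot directly in non-reducing sample buffer.
- Incomplete flotation is less likely, but resuspend the crude pellet thoroughly and make sure the load is denser than the layer above, typically 40% under 30%.

Your frozen supernatants can test the second possibility. Pool six to eight, with nine to twelve as a separate pool, precipitate with 10% TCA, wash with cold acetone and blot without reducing agent. Include a spleen lysate dilution series, and use high-sensitivity substrate on both this and your old membrane. CD81 in six to eight means pelleting losses, while signal lower down suggests incomplete flotation or shifted densities. Nothing in either favors low input, without excluding earlier losses.

If CD81 stays faint, reprobe the old membrane for mouse CD9. Vesicles from mouse splenic B cells kept in IL-4 alone can show CD9 with little CD81, though this may not hold for mixed lymph node cultures. Serum can also contribute CD9, so confirm any peak against cell-free medium processed the same way.

Before using more mice, rehearse with medium from a mouse line such as A20. Keep 10% of the crude pellet to measure recovery, and check a blank gradient's densities, expecting vesicles near 1.08 to 1.14 g/mL. If primary material remains limiting, pool the peak fractions into one lane or use size exclusion instead.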